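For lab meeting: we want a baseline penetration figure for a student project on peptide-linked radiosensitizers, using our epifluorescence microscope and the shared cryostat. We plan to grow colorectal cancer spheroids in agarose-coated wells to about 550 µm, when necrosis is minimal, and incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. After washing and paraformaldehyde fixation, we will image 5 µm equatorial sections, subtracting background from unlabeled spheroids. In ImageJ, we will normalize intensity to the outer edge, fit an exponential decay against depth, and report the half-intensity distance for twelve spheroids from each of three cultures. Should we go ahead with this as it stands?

I start with the peptide in the medium. It is small, and 24 hours should give it considerable access to a spheroid of 275 µm radius, even with hindered diffusion. But pHLIP binds membranes weakly and reversibly at neutral pH and inserts when the surroundings are acidic. The rim sits near medium pH, while a 550 µm spheroid should be more acidic inside, whether or not it is necrotic. Peptide can therefore pass through the outer layers and accumulate deeper in.

Washing then removes free and loosely bound peptide, probably most effectively from the rim, and fixation retains only some of what remains. The section records where peptide arrived, inserted and stayed. A dim region could mean either poor access or insufficient acidity.

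The imaging worries me less. Thin equatorial sections avoid depth-dependent light attenuation, unlabeled spheroids account for autofluorescence, and minimal necrosis limits trapping in dead material. Twelve spheroids from each of three cultures is adequate replication.

The analysis is where this fails. An exponential decay assumes that signal is highest at the edge and falls as transport becomes limiting. Here retention should increase inward, so the profile may well be flat, peak below the surface or rise toward the center. Normalizing to a weakly labeled edge would amplify noise, and a half-intensity distance might not exist. Even if the curve did fall, its length scale would mix transport with the pH gradient, so it would not be a sound baseline for conjugates that insert differently.

I would not go ahead with the exponential fit, because there is a substantial risk that its number would be undefined or misleading. I would keep the spheroids and sectioning, but report the full background-subtracted radial profile and a core-to-rim ratio, described as pHLIP retention at 24 hours. If the project needs a claim about penetration itself, I would add a short incubation time course to see when signal first reaches the center.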